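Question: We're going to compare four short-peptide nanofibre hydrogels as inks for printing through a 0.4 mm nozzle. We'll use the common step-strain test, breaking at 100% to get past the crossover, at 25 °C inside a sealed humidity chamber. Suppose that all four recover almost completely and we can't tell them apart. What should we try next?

Best answer: Drying can imitate recovery by stiffening a hydrogel, but your chamber takes care of that. A tie at full marks raises the question of whether the challenge was hard enough. Materials can start flowing while most of their framework is probably still there to rejoin, and then their ability to replace broken strands goes untested.

Your nozzle deforms the ink near its wall by far more than 100%, so apparently equal inks might slump very differently. I can only suspect this for peptides, since the evidence comes from a few oil-based gels.

Raise the amplitude next. Even with G″ above G′, a fibrillar network may be far from destroyed, and near-perfect healing at 100% can give way to almost none at several hundred. Step from 100% to 700% in increments of 100%, straining for 3 minutes and resting for 30, and compare each recovered G′ with the original. Then confirm any separation on fresh samples at 700%, using roughened plates.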